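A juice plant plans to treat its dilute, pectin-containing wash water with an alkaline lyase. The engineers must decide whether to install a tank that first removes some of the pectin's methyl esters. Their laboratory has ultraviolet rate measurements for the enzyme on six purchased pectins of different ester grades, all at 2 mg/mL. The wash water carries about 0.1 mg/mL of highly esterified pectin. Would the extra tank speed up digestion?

A quick ranking of those rates could reject a useful tank or justify a useless one, because it mixes ester content with chain length and comes from twenty times the working concentration.

**1. Why might the fastest grade be the wrong target?**

It may simply contain the shortest chains, an advantage that removing esters would not supply. Size can predict lyase activity more strongly than methylation, although the evidence is correlational and some enzymes show no such trend. Check the products by size-exclusion chromatography against pullulan, recording number-average mass (Mn) and any fragment peaks. Determine galacturonic acid (GalA) by colorimetry. Saponify, then express released methanol and acetate as mole percentages of GalA to obtain methylation (DM) and acetylation (DA).

**2. How is the contribution of the esters isolated?**

Either compare products with matching size profiles or expand to around fifteen. Include polygalacturonic acid and several products of overlapping DM, and leave out rhamnogalacturonans. Take initial rates at 235 nm with 0.5 mg/mL pectin and 1 mM calcium at pH 8. For the expanded set, subtract each predictor's mean and divide by its standard deviation. Regress rate on standardized DM, its square, Mn, GalA and DA, and weigh the size term against the methylation terms. Distrust the fit if DM closely tracks Mn or if omitting any one product changes the conclusion.

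**3. Which calculation informs the purchase?**

Methylation often alters Km much more than Vmax, so a benefit invisible near saturation can be severalfold in dilute water. Using equally long, unfragmented pectins around 0, 55 and 80% DM, fit v = Vmax·S/(Km + S) between 0.01 and 2 mg/mL. Use just the initial slope if the curve stays straight, and suspect calcium thickening if it turns downward. Compare predicted rates at S = 0.1 mg/mL. If lower DM wins there, consistent with the size-controlled comparison, pilot the tank on real wash water, since these assays do not resolve how esters are arranged along chains.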